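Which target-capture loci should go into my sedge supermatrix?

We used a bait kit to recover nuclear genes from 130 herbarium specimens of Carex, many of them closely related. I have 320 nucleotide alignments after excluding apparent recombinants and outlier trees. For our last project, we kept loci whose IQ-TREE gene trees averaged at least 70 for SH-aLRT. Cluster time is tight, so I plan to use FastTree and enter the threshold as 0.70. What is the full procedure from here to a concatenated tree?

Changing 70 to 0.70 fixes the units, but it does not give you the same filter. FastTree's SH-like supports tend to be much higher than IQ-TREE's SH-aLRT supports, possibly because its fixed model fits less well or because it treats identical sequences and tiny branches differently. A threshold that removes about half the loci under IQ-TREE can remove almost none under FastTree. The evidence is limited and comes from closely related bacteria, so check the size of the gap in your sedges.

1. Stay with IQ-TREE if you can, and save time with its fast mode. Run `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`, with one locus per core. Budget around five times as long as a FastTree workflow, and narrow the candidate models with `-mset` if needed.

2. Calculate each score as (sum of internal supports) / (number of internal supports), keeping the zeros. Divide IQ-TREE scores by 100 and start with a threshold of 0.7–0.75.

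3. If you can only afford FastTree for the full set, use a double-precision build with `FastTree -nt -gtr -gamma`. Put about 50 representative loci through both programs and find the FastTree threshold that best reproduces IQ-TREE's keep-or-drop calls. Expect it to be higher. This approach is sensible but unvalidated, so confirm it on separate loci. If the two rankings differ greatly, use IQ-TREE.

4. Plot the scores and count the survivors. If FastTree passes nearly everything, rescore a sample in IQ-TREE before treating those loci as informative.

5. Analyze the supermatrix in IQ-TREE with model selection and several independent searches.

6. Compare that tree with one from all 320 loci. Agreement tells you little if you dropped only a few, and filtering by support is not established to yield a more accurate species tree. State the program, model and retained fraction beside your threshold.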